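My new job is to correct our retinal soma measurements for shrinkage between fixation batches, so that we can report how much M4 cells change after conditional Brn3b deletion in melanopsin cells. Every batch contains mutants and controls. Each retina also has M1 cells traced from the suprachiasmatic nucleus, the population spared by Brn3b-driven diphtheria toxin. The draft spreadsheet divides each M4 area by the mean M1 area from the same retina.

That denominator worries me. Cells can escape ablation yet express enough Brn3b to depend on it, and deletion can shrink even the already small M1 cells. If both subtypes shrink, my ratio will hide some or all of the M4 effect. I'll instead compare absolute areas between genotypes within each batch, matching retinal region and treating mice as replicates. M1 area becomes another outcome. The evidence for its dependence is modest, so I'll also check traced control cells for Brn3b mRNA by in situ hybridization against knockout tissue.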